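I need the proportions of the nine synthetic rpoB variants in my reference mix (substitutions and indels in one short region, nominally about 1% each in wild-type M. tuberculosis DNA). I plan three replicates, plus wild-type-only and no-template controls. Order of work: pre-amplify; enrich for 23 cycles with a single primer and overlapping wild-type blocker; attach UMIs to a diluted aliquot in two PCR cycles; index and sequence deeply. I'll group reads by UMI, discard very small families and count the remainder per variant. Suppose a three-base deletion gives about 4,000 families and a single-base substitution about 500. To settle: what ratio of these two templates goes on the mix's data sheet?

UMIs count the molecules present when the tags are attached, so they correct only for bias arising afterwards. Here they go on after 23 cycles of blocker enrichment, in which each variant is copied according to how readily the primer outcompetes the blocker on that sequence. A three-base deletion will usually destabilise blocker binding much more than a single substitution, and substitutions vary with position and mismatch type. That can readily produce a severalfold difference in yield from equal inputs.

The 8:1 family ratio therefore describes the enriched product, and could come from templates that really are 1:1. Replicates would repeat the same bias, and neither control measures variant recovery.

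No ratio from this run should go on the data sheet. I will attach UMIs directly to the original mix, without pre-amplification or blocker, and sequence that. At 1%, about 100,000 families would give roughly 1,000 per variant, which is ample. Until then, the entry stays at nominally 1:1, unverified.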